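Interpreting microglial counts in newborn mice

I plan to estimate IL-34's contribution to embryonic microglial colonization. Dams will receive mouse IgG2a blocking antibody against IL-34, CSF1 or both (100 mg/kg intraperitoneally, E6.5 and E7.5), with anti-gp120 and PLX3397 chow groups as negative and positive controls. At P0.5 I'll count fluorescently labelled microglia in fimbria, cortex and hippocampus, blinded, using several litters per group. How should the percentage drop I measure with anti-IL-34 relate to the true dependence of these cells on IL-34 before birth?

Your last injection comes about twelve days before birth, so I first wondered whether the antibody would disappear and let microglia recover. Mouse IgG2a has a half-life of roughly a week, however, and you are giving 200 mg/kg in total. About a quarter would remain at birth, or several percent if pregnancy halved that half-life, which is still roughly tens to hundreds of micrograms per millilitre. FcRn also transfers IgG to the fetus increasingly in late gestation. Losing blockade altogether would take much faster clearance than is likely.

Brain access is the other consideration. The immature brain admits more IgG than the adult brain during much of colonization, although the barrier tightens towards birth. That could soften a very late effect, but is unlikely to conceal a major requirement throughout colonization.

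I would expect your percentage drop to be a reasonable, somewhat conservative estimate of the prenatal requirement for IL-34. It will probably be small, with a much larger drop after anti-CSF1, because embryonic microglia rely mainly on CSF1 and IL-34 dependence emerges largely after birth. Read each region against anti-gp120, and compare combined blockade with anti-CSF1 alone to reveal any IL-34 contribution that CSF1 normally covers.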